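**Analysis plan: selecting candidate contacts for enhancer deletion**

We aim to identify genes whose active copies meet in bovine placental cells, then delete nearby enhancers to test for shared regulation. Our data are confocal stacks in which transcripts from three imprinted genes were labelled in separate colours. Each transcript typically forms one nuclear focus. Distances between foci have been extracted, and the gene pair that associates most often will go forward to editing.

We will validate all three transcripts by sequential RNA–DNA FISH in these cells before ranking any pair. A lone RNA focus can lie away from both alleles, so neighbouring foci need not mean neighbouring genes. After tyramide development of the RNA signal, we will denature, probe the corresponding locus and measure each focus's 3D distance to the nearer of its two alleles. Transcripts consistently within a resolution-based cutoff of about 1 µm will identify active alleles, whose contacts we will score between DNA signals. Other transcripts will yield RNA positions only and will not guide editing.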